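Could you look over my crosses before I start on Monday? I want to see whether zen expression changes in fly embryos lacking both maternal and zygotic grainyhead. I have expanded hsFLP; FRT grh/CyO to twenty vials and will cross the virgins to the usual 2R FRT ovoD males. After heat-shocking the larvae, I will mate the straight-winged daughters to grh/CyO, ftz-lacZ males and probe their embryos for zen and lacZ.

Selection with ovoD normally works, but that 2R chromosome is lethal over grh, probably through an insertion in the gene. Expect essentially no straight-winged daughters.

Substitute males carrying ubi-GFP on the matching FRT arm. Heat-shock the larvae, mate the grh/GFP virgins to your GFP-free males, and hand-pick dark embryos before fixing. Only these come from mutant germlines, and they will be uncommon.

Also, ftz-lacZ can escape detection when maternal grh is gone. Unless about half the picked embryos show stripes, validate a different marker or leave zygotic genotype unassigned.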